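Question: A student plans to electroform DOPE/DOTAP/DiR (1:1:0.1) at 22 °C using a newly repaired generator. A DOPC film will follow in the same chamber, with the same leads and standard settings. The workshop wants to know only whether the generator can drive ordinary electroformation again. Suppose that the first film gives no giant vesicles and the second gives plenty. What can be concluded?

Model answer: One film carries enough label to alter its structure, and an additive that joins neighbouring layers can probably prevent swelling even when the lipids are fluid. In DOPE/DOTAP, about 5 mol% aromatic dye promotes such connections from around room temperature upward, and usable vesicles require swelling near 3 °C. That may well explain the empty chamber.

To mislead the workshop, however, this failure would have to be the evidence on which the generator is judged. The verdict rests on the DOPC film, which swells normally at room temperature, and nothing that happens in the other film can undo its success.

The generator therefore works for ordinary electroformation. The student should run the test as planned, record the settings and the DOPC yield, and sign off the repair. No cooled run is needed to answer this question.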